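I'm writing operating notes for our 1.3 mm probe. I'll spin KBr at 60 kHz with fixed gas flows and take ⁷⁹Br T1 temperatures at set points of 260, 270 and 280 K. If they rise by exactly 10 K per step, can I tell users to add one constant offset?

Your conclusion would rest on one method, and a method can pass a reassuring check while remaining biased. In quantum chemistry, a popular calculation makes certain excited rings look too antiaromatic despite good spin diagnostics, for reasons unknown.

Matching the controller is similarly weak reassurance, since the sample's offset need not stay constant. Your users could believe they had covered 20 K when they had covered about 13.

Near room temperature, T1 can inflate spans that much and disagree with the KBr shift by around 10 K. This too is unexplained, and findings differ among labs, so test your probe. Measure both KBr observables, then sealed methanol, at identical settings. Tabulate methanol's temperature for each set point, provided a second method supports its span within 1–2 K.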